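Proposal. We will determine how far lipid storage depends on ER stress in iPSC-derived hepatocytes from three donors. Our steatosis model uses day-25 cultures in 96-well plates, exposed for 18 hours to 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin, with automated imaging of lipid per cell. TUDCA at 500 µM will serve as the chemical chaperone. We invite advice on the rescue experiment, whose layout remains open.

Review. The aim is to apportion an effect among its causes, yet the model applies several at once, one of them at high strength. A cause can matter a good deal under mild conditions and be hard to detect when another sustains the response unaided.

At this concentration the fatty acids are such a sustaining cause. Abolishing everything thapsigargin contributes would lower the signal by only about two-fifths. The chaperone may also be outmatched by the total stress, although there is no direct evidence for that. You risk classifying all three donors as independent of ER stress because of the medium.

Please state that TUDCA rescue, evident at 0–50 µM palmitate, can be slight at 100 µM and absent at 200 µM, and build the aim around those four loads. Retain 25 µM oleate throughout. Each load needs fatty acids with and without thapsigargin, each with and without prior TUDCA. Carrier, TUDCA-only and thapsigargin-only controls bring this to 19 groups.

Name 0 and 50 µM as the primary comparisons, and report rescue relative to thapsigargin's increment over the matching fatty-acid-only group. Because these boundaries rest on a single line, pilot the series in each donor, then confirm rescue at the lowest load giving a clear increment.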